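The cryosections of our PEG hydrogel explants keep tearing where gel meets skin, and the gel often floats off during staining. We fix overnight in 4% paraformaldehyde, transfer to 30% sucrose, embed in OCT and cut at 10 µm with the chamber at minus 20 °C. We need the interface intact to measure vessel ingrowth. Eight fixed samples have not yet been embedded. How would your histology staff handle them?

I'd infiltrate much longer with OCT and collect the sections on adhesive film. The likeliest problem is that the watery gel freezes harder than skin and tears away from it. PEG also barely sticks to glass, so it lifts when it reswells. Try this on one sample before committing the other seven.

1. Hold the rest at 4 °C in PBS or their current sucrose, with 0.02% azide. Bisect the trial sample with a fresh razor, keeping pieces 3 to 4 mm thick.

2. Infiltrate with 1:1 OCT and 30% sucrose overnight, then pure OCT for 24 to 48 hours, rocking at 4 °C.

3. Embed one half cut face down and freeze in isopentane chilled on dry ice. Let it equilibrate in the cryostat for 30 minutes.

4. Cut at 16 to 20 µm with a fresh blade and the interface perpendicular to its edge, so it meets gel and skin together. Start at minus 20 °C, going colder if fat smears or warmer if the gel shatters.

5. Collect on Kawamoto film or with CryoJane tape transfer. Failing that, use Superfrost Plus Gold or gelatin-coated slides and dry for one to two hours.

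6. Stain flat inside a hydrophobic barrier, pipetting washes gently and avoiding heat retrieval.

If it still tears, wash the OCT out of the other half, infiltrate with 7.5% gelatin in 15% sucrose at 37 °C, then set and freeze it. Gelatin helps hold the interface together. The next fallback is 100 to 200 µm vibratome sections from an unfrozen sample in agarose, stained free-floating for CD31 and imaged by confocal. Avoid paraffin, because dehydration shrinks PEG badly.

Use one method and thickness for all the samples you compare, since thickness changes vessel counts, and measure ingrowth only where the interface is intact.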